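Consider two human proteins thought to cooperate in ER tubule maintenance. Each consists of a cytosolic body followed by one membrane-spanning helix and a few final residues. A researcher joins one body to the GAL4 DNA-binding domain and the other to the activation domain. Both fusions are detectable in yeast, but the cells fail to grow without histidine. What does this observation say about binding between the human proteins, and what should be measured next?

Measure the full-length pair next, with GAL4 on the N-termini and both tails intact. The reason follows from what produces a colony.

Growth requires expressed fusions, association between them, and access to the reporter. Removing a helix may improve access, but it abolishes association if that region supplies the contact or positions the partners. A negative with trimmed proteins therefore cannot exclude binding.

Keeping the helix would be pointless if it always prevented access. Yet anchored ER fusions can activate GAL4 reporters, by an unknown route. Evidence for this is limited and mostly from plants, so compare both forms directly.

Two forms of two proteins give four pairings, and swapping bait and prey gives eight. Score each under histidine and adenine selection. Because helices can also associate indiscriminately, add an unrelated tail-anchored ER protein alongside empty vectors.

With clean controls and expressed deletions, growth restricted to intact pairs implies anchor dependence. Deletion also changes location, so direct helix contact does not follow. Check positives by co-localization and reciprocal co-immunoprecipitation in human cells.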